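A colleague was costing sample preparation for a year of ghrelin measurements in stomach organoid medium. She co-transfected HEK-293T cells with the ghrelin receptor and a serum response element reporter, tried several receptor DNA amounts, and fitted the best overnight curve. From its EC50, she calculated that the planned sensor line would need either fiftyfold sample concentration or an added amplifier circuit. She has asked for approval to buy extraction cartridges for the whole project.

The purchase should wait, because the fiftyfold requirement rests on a format that the finished assay will not use. An EC50 from transient co-transfection can exceed the stable value by a factor of a hundred or more, enough to erase the case for both cartridges and amplifier. Her DNA titration does not exclude this. It altered mean receptor expression while leaving the wide differences between cells that are the likely cause.

She should deliver the receptor on a selectable Sleeping Beauty transposon with transposase, ideally integrating the reporter under a second marker. After roughly ten days of selection, with untransfected controls dead, the uncloned pool is ready to test. She should expose it to vehicle and 1 pM to 10 µM ghrelin for a day, in triplicate, alongside transient and receptor-free cells, and refit EC50 over independent runs.

If expected levels in organoid medium give graded signals above the vehicle mean plus three standard deviations, neither expense is needed. Simply dividing her old EC50 by a hundred would be unsound, as little is known about how the effect varies between receptors.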